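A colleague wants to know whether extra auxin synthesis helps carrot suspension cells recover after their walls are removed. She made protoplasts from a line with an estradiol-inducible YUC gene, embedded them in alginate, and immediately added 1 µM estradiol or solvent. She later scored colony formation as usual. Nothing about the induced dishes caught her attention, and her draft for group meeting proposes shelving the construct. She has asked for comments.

The decision is premature, because every dish contained the transgene. The experiment asks whether adding estradiol helps this line. It cannot show whether the gene was already helping through leaky expression. Small amounts of an auxin enzyme can be enough, and more may bring no benefit or cancel it. Both sets of dishes might be outperforming ordinary carrot cells.

The essential repair is to include the untransformed culture and make it the reference for each matching treatment, especially the untreated and solvent dishes.

She should also reconsider timing. A pilot will show when these protoplasts first divide. Induction shortly beforehand may be more effective than induction at embedding, so both belong in the repeat.

She should digest the two cultures in parallel, at the same age, and embed equal cell densities with the standard hormones. Each genotype needs an untreated dish, plus solvent and 0.1, 1 and 5 µM estradiol at each time, with DMSO held at 0.1% in treated dishes. This comes to 18 dishes, or 14 without the most expendable dose, 5 µM.

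Efficiency is colonies divided by protoplasts embedded, scored on a common day. Three independent preparations should serve as blocks, with microscope fields averaged within dishes. The primary tests are the genotype differences under each treatment, adjusted for multiplicity. An interaction test alone would overlook an advantage shared by all doses. Contrasts within the line can then identify the best conditions.

Finally, she should plot efficiency against RT-qPCR measurements from untransformed, uninduced and induced cells. Any gain without inducer needs a second transformant to help exclude insertion effects and culture quality. Mimicry by low IAA and reduction by yucasin would support auxin as the cause.

Support for these settings is limited and comes from another species, so they are starting points. Her original comparison stands for that dose and time if uninduced cells prove equal to untransformed cells in expression and colony formation.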